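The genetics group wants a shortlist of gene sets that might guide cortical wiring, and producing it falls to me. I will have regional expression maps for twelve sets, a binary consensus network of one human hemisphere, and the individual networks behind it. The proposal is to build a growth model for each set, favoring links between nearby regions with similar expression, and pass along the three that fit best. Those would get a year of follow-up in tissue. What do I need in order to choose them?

The shortlist depends on what I count as a good fit. The usual choice is max(KS), the worst Kolmogorov–Smirnov distance over degree, clustering, betweenness and edge length. But I could shuffle the degrees among regions and leave their distribution untouched. Human cortical models can get good scores with hubs in the wrong places and more than nine in ten long edges within the hemisphere absent. Worse for my purpose, smoothed random features can score as well as biological ones. I could end up nominating genes whose maps do no better than smooth noise.

So I need to measure placement, and give every gene set a meaningless competitor.

1. I will fit each model and generate 100 binary networks with the real nodes and edge count, keeping max(KS) as my measure of distributional similarity.
2. I will take the Spearman correlation between synthetic and real degree, region by region, to see whether the hubs land correctly.
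3. I will split edges into those under 30 mm, 30–90 mm and over 90 mm. In each class I need the share of real edges recovered and the share of generated edges that are false.
4. I will fit a model using distance alone. Then I will make 20 random maps, smooth them with five rounds of neighbor averaging, and fit them in place of expression. These baselines get all the same measurements.
5. I will compute max(KS), degree correlation and Jaccard overlap (shared edges over edges in either network) between pairs of our participants, at the same parcellation and density, and set the models' values beside them.

These steps will expose a bad model without improving it, so I should be ready for several good scores and fewer than three candidates. I will nominate only sets that beat both baselines on placement, state how close each comes to the agreement between people, and list the other low scorers as distributional matches that do not justify the tissue work.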